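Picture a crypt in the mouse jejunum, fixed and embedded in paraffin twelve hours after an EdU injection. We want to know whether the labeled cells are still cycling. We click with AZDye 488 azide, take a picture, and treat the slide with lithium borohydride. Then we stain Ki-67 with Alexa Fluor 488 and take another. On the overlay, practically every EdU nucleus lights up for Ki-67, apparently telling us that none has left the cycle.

Now ask what you would see if you had forgotten the antibody. Those same nuclei would still glow. Borohydride readily bleaches Alexa Fluor 488 on an antibody, yet AZDye 488 clicked onto EdU remains bright even when you treat it twice. We have been comparing EdU partly with itself, which drives overlap toward 100% and tells us nothing about either cycling or exit.

So once you click, that channel belongs to EdU. Take the next section from the block and detect Ki-67 in a well-separated color. If your antibody has to be green, photograph it first, bleach it, see that it is gone, and only then click. The reaction works on borohydride-treated tissue. Give it 30 minutes in PBS with 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid.

Our knowledge here is qualitative, and we cannot say why the signal survives or whether other azide dyes do. Check yours by imaging between bleaching and restaining, at the exposure you intend to use next.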